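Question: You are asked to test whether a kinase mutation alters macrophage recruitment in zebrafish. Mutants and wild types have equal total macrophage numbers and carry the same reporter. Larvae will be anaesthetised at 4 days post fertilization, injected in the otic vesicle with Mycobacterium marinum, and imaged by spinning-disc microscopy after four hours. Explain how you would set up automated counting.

Model answer: A shortage of macrophages could imitate poor recruitment, but the equal totals remove that concern.

The important choice is the mask, since software discards everything beyond it. A mask fitted to the source of a signal misses responders that settle beside that source, however accurately the cells are detected.

Here the obvious mask is the vesicle. It is adequate at 3 days, but at 4 days macrophages enter less readily, for unknown reasons, and congregate in adjacent tissue. The program would undercount recruitment and might report no effect of a mutation that has one.

I would build two masks, one for the vesicle and one for a shell around it. To choose the shell's thickness, I would plot cell density outward from the wall in infected and mock-injected wild types, and take the distance at which the plots converge. I would lock that setting before comparing genotypes. The program should save both counts and use their sum as the outcome, corrected by each genotype's mock mean. Finally, I would check that slightly thinner and thicker shells give the same conclusion.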